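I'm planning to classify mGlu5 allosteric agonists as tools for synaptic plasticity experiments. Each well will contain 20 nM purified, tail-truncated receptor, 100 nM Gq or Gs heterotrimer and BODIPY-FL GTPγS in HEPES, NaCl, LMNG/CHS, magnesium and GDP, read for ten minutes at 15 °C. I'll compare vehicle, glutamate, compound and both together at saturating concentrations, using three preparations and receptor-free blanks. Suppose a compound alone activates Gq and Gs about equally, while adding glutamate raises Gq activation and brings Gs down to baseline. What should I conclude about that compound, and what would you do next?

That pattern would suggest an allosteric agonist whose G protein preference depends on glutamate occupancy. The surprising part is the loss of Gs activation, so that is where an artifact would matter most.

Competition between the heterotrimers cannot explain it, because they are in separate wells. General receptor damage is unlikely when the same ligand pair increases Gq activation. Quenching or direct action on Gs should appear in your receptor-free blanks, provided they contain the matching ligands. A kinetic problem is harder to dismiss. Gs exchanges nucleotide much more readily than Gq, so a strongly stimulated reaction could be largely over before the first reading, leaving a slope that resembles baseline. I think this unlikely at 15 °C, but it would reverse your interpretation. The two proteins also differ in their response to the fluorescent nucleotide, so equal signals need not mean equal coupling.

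The raw traces will settle that, since a completed reaction starts high. Even a real loss of activity, however, leaves open whether the same two ligands would silence Gs if the receptor were in a membrane. Coupling preference depends on the relative stability of receptor conformations, and replacing lipid with detergent can alter that balance despite added CHS. It could remove one response while sparing another, and repeating the preparation would simply reproduce the effect. I cannot tell from these wells whether that has happened.

The next experiment should therefore change only the environment. Split one preparation between LMNG/CHS and lipid bicelles, and run the full ligand panel with Gq and Gs in each, against their own vehicle baselines. Should the combination activate Gs in bicelles, report the loss as dependent on the environment. Should glutamate still abolish it, you have a case for ligand-directed selectivity to confirm in cells with the intact receptor. Until then, describe the result as an observation in detergent, without calling the compound Gq-selective.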